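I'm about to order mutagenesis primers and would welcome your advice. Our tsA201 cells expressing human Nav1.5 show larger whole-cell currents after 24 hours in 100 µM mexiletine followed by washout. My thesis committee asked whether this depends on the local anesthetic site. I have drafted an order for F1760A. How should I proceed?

Change the order to Y1767A, and keep F1760A as an optional second construct. Although F1760 dominates acute block, mexiletine's day-long enhancement survives its replacement and disappears with Y1767A. Testing only F1760A could persuade your committee that the site is irrelevant.

Split wild-type and mutant transfections between drug and vehicle, keeping your incubation and washout. Calculate treated/vehicle peak current density and test the construct-by-treatment interaction. A ratio that drops to about one in Y1767A, while wild type still responds, supports a binding requirement. This is indirect evidence, so examine the mutant's gating and expression too.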